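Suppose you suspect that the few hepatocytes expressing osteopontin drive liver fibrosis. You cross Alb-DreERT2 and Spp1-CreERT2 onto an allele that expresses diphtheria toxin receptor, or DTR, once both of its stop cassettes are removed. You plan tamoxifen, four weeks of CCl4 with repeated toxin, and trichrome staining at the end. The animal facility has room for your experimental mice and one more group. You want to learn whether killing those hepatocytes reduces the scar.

Fill that space with Alb-DreERT2; DTR littermates, and give them everything: tamoxifen, toxin and CCl4. Like your experimental mice, they have a whole lineage guarded by one remaining stop. Should it leak, weeks of toxin can add fibrosis without any Cre. Drop Dre, tamoxifen or toxin from the control and you hide that contribution, so harmless ablation might look harmful. The price, which you report, is an unmatched Spp1 knock-in. This explanation is still tentative, so check by dosing induced mice of the control genotype with toxin or saline, without CCl4.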